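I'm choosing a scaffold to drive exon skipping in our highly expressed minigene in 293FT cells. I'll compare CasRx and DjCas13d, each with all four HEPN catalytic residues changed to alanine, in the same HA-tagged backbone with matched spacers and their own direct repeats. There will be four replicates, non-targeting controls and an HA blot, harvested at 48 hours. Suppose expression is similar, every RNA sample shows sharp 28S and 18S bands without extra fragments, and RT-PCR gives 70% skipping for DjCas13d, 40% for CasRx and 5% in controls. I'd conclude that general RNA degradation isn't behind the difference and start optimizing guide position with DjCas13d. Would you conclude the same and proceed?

Sharp 28S and 18S bands report on abundant, structured ribosomal RNA. They work as a degradation check when the nuclease attacks RNA broadly, and they can miss one that damages messenger RNA while sparing ribosomes. With active Cas13 and a highly expressed target, that gap would matter, because abundant target drives collateral cleavage and orthologs can differ in what they cut.

Does that concern survive in these constructs? Both target cleavage and collateral cleavage depend on the HEPN active site, and all four catalytic residues are replaced in each protein. Guide processing can persist, but it acts on the direct repeat and offers no plausible route to general RNA destruction. The intact ribosomal bands therefore support something the design already makes very likely, while also arguing against degradation during extraction.

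Could RT-PCR manufacture the difference? The shorter, skipped product often amplifies more efficiently, so 70% and 40% may overstate the true fractions. However, both scaffolds yield the same two amplicons from the same minigene, so that bias should preserve their order. The 5% in non-targeting controls also shows that expressing the proteins is not enough to produce the effect, and four replicates will show whether transfection scatter approaches a thirty-point gap.

Protein abundance is addressed by the shared backbone and similar HA signals. Guide loading, binding strength and footprint could still differ, but these are part of what makes a scaffold useful, and giving each its own direct repeat is the fair comparison. CasRx might do better at some other position, so the result would not establish that DjCas13d is superior everywhere. You only need a good scaffold for this minigene, and 70% skipping before optimization is a strong starting point.

On those results, I would also conclude that general RNA degradation is very unlikely to explain the difference, and I would start optimizing guide position with DjCas13d.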